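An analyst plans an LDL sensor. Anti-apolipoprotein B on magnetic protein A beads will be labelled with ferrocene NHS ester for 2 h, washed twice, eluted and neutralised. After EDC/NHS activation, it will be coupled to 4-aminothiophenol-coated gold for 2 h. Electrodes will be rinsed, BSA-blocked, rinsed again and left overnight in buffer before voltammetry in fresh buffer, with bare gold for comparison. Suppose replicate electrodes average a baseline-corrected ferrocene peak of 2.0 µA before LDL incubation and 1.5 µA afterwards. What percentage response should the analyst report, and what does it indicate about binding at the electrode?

The first question is whether attached antibody could supply the starting current. A layer of roughly 1–2 pmol/cm², carrying perhaps five to ten ferrocenes per antibody on a 0.03 cm² electrode, holds roughly 15–60 nC of redox charge. Exchanged over the milliseconds to tens of milliseconds of a square wave pulse, this can give microampere currents, although a slow linear sweep would give much less. A 2.0 µA peak is therefore plausible with pulse voltammetry. Labelling consumes antibody amines, but leaves the carboxyl groups needed for coupling to aminothiophenol.

Free ferrocene carried through the preparation could mimic binding if it washed off during the LDL incubation. It would have to supply a quarter of the starting signal to explain the result. Two bead washes, each leaving roughly 1–5% of the liquid, dilute free label by about 400 to 10,000 times. Electrode rinsing, blocking and overnight soaking then remove loosely held material before the baseline is recorded, making such a large contribution unlikely.

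Continued settling of the film is a related concern. However, roughly 16 hours in buffer greatly exceeds a typical incubation of 30–60 minutes. Any process fast enough to remove 25% during that incubation should have largely finished overnight. A buffer-only incubation would measure the remaining drift, including any loss caused by scanning.

The analyst should report 100 × (2.0 − 1.5)/2.0, which is a 25% decrease in ferrocene peak current. This is consistent with LDL binding to the immobilised antibody, where the bulky, insulating particles hinder electron transfer and counter-ion access to the label. It does not mean that 25% of antibody sites are occupied, and conversion to an LDL concentration requires a calibration curve.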